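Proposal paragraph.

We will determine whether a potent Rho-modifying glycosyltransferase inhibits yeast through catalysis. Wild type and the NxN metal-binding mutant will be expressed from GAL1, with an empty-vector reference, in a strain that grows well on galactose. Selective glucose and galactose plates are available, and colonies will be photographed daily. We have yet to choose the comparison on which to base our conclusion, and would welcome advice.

Review. Poor galactose use would be the usual concern, but your strain removes it. Your choice depends instead on whether the things you intend to disable really fall to nothing. Controls commonly retain a little activity, and a potent product or a large dose makes that little count. Fruit fly constructs encoding several Wnt signals, for instance, kill injected animals without their activator, probably because the supposedly silent promoter makes enough protein to upset development.

Your promoter could similarly deliver an effective dose of wild type on glucose. On galactose, sheer quantity could compensate for the mutant's weakness. Scoring only induction would then erase the difference and suggest that catalysis is irrelevant.

Please specify both plates as experiments, with glucose read first. Enzymes of this family can inhibit on glucose, while even NxN can stop growth on galactose, so equal inhibition there proves no independence from catalysis. Preculture fresh transformants in selective glucose, normalize to OD600 1.0, and spot 4 µL of fivefold dilutions for three to five days at 30°C. Base your conclusion on the condition where NxN grows and wild type is inhibited. If both grow on glucose and neither on galactose, try intermediate expression from a titratable promoter.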